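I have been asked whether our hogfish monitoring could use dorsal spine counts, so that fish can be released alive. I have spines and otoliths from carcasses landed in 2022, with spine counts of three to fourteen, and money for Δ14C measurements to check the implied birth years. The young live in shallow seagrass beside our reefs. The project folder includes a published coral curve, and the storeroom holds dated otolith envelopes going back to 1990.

My first need is a reference that reads what our fish read. The coral is tempting, but it could be one colony chosen to record runoff, so I will look up why and when it was sampled. Neither a tight fit nor its location tells me its offset, since even a coral near a river can read high.

For cores matching it, estimated age − true age ≈ −(coral Δ14C − local Δ14C) / |slope|. At a decline of 2.3‰ a year, a coral 5‰ high would make spines that miss two years look perfect. That makes the storeroom my priority.

1. I will pick 25 to 30 known-age samples covering several sites and three decades. These will be whole age-0 otoliths and adult edges, milled about 0.2 mm deep along the ridges beside the sulcus.
2. I will assign each its formation midpoint, regress Δ14C on date, and calculate 95% prediction intervals, hoping for a total width near 13‰.
3. I will compare this line with the coral in slope and level over shared years. If the envelopes hold other species, known-age hogfish juveniles must fall within my intervals.
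4. I will isolate each adult's otolith core by milling and cleaning a channel around it, then have it measured. Its date is capture year − spine count + spawning time as a year fraction + half the period sampled. A count of ten, spawning at 0.2 and a half-year core would give 2012.45.
5. I will total the squared core residuals from my line, then repeat with every age moved up and down by one, two and three years. A minimum at zero supports the spines, while one after adding years means they undercount.

Neighbouring shifts may nearly tie, so I cannot promise to detect a one-year bias. The approach has support from only a few shallow-reef species in one region. I will also confirm that our seagrass shares the reef's water, because a depleted nursery would make correct ages look too old.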